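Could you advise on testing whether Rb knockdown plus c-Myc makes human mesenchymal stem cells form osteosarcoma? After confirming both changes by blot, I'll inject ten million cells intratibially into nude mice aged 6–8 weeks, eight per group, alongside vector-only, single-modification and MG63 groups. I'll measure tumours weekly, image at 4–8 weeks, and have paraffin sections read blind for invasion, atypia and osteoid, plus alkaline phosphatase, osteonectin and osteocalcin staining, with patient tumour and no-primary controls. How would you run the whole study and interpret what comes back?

If this study gave a convincing but wrong answer, I would look first at whose cells made the bone. Drilling a tibia provokes repair, tumours provoke periosteal bone, and your markers may stain mouse osteoblasts too. However, repair produces orderly, self-limiting bone lined by bland cells, and your vector-only group shares the injury. A growing, invasive, atypical mouse sarcoma arising within eight weeks is very unlikely. Reactive bone around a human tumour is more plausible, but your pathologist can distinguish it from lace-like osteoid laid down by atypical cells. A human-specific nuclear stain on the same blocks cheaply settles doubtful areas.

The other weak point is delivery. Ten million mesenchymal cells occupy roughly tens of microlitres, more than the marrow cavity holds, so expect some leakage. That limits claims about where a tumour began, but hardly affects whether the cells are tumorigenic.

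I would go ahead with passage-matched, authenticated cells, confirmed blots and slow injections of equal volume. Measure weekly, image at four to eight weeks, and collect limbs and lungs at the endpoint or humane limits. Decalcify in EDTA to preserve staining. MG63 engrafts inconsistently and makes little osteoid, so use the patient tumour as your histological reference.

Invasive, atypical tumours producing osteoid in the combined group, with none or clearly fewer in the vector and single-modification groups, would show that the two changes cooperate to produce osteosarcoma in this model. The three markers support that diagnosis, while tumours lacking osteoid should be called sarcoma without established osteogenic differentiation.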